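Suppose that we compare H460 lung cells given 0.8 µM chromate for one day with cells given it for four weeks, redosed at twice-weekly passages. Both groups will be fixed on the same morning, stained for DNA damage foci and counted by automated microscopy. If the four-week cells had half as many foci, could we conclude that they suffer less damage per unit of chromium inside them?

The inference treats an identical input as equally effective on its first and its eighth application. Repeated challenges often lose force, however. A mood-inducing clip influences people's choices much more in the opening round than fresh clips do later, a decline that remains unexplained.

Here the thing repeated is dosing, and what may diminish is the amount of metal in the cells. Fewer foci could then reflect less chromium, and we would credit the cells with protection that they do not possess.

This is a live possibility, because passaged A549 cells can plateau at about one third of their 24 h burden. The cause is unknown, and H460 may differ, so withhold the conclusion until chromium is measured in both arms. Confirm the chronic plateau with weekly samples. Then expose fresh cells to about 0.1–0.8 µM for 24 h at the same harvest density, extending the range if needed. Interpolate the matching dose, and compare foci at that dose.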